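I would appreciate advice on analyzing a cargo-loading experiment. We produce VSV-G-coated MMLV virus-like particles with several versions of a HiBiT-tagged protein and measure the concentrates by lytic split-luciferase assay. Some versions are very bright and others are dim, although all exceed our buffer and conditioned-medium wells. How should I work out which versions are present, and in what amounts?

The standard move is to treat everything above those wells as cargo, which overlooks light arising from the particles themselves. Even tag-free MMLV/VSV-G particles can read positive after lysis, so your dim versions may contain no detectable cargo.

Build the analysis around roughly three independent untagged preparations, ideally with the same cargo, made and concentrated alongside the others. Determine p30 for every preparation. Assay them together with buffer and standards, using undiluted, tenfold-diluted and hundredfold-diluted material.

From buffer-subtracted values in the linear range, compute S = T − U × (Pt/Pu). Here T is the tagged reading, U is the untagged reading, and Pt/Pu is their ratio of particle inputs. Take S to the standard curve only when it is greater than three standard deviations among untagged preparations at the same input. List other versions as undetected above particle background.

Versions around a hundredfold brighter than untagged particles will barely change. Verify weak positives by immunoblot, and reserve "packaged" for cargo supported by protease protection or fractionation with untagged controls.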